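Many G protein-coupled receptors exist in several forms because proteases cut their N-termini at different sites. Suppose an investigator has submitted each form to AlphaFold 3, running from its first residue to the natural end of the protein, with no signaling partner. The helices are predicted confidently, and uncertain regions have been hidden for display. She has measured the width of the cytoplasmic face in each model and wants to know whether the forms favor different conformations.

Before interpreting these widths, she must predict again without the disordered C-terminal tail. AlphaFold 3 can place that tail in the cavity where G protein or arrestin binds. There it acts as a substitute partner and is expected to favor opening. Low confidence does not make it harmless, and erasing its coordinates leaves the helices as they were built around it.

1. Display the original models in full. Count those with tail residues in the cavity, and compare their opening with the rest. The frequency and size of the effect are not well established.
2. End the input sequence just after helix 8, guided by known structures and the drop in pLDDT. Confirm that helix 8 still folds and that a nearby cut gives similar results.
3. Omit the signal peptide, and submit each cleavage product separately with the same C-terminal boundary. Record whether its N-terminus enters the ligand pocket, since even uncleaved forms can partially dock.
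4. Run 20 seeds with five models each, giving 100 models per form.
5. Measure two intracellular Cα distances, such as 3.50 to 6.36 and 5.58 to 8.47 in generic numbering, and two across the ligand pocket. Plot each pair as a two-dimensional histogram, marking experimental active and inactive structures.
6. Compare the full-length and truncated ensembles. Opening that disappears implicates the tail. Opening that remains may reflect N-terminal docking or training bias.
7. Compare the truncated forms with one another, asking which are open, narrow, or variable.

The differences are hypotheses, because model frequencies are not equilibrium populations. Test them with mutations, recruitment assays, or conformational sensors.

Truncation can discard real regulation if a receptor naturally binds its own tail. Keep the tail when its interactions are the subject, as in phosphorylation-dependent arrestin binding. For that complex, remove arrestin's autoinhibitory C-terminus, which can block the tail's binding site.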